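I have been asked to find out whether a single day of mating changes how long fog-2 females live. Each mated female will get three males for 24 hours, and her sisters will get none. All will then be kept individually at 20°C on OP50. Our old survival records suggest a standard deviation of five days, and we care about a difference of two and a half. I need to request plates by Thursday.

For 80% power at two-sided 5% significance, I need 16 × (5/2.5)² = 64 age-related deaths per group. The bigger question is how many worms will get that far.

My instinct says that virgins are safe apart from wandering up the wall, but desiccation should be tiny. What can take over half of them is rupture through the vulva. Mating almost removes that risk, yet one day's sperm can keep a female reproducing while her egg-laying system fails. I should expect internal hatching in about half of that group.

So I will assume that 40–45% remain. Using the lower figure, 64/0.40 means 160 virgins and 160 successfully mated females, with additional crosses to cover failures.

Reports from different labs are mixed, so I will test those fractions in a pilot that runs to the last death, since stopping early could miss late ruptures. I will define rupture beforehand as intestine extruding through the vulva and log every loss by day, cause and group. Because each group loses a different kind of animal, I will report lifespan as conditional on escaping both fates, then reanalyze with both counted as deaths.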